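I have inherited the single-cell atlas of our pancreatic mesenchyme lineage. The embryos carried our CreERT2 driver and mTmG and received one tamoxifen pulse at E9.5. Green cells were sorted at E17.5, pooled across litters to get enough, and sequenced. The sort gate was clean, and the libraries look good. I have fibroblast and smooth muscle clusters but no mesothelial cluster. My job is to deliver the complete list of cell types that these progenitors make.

The word "complete" makes me ask how a cell got into this dataset. It had to be green, so its ancestor had to recombine mTmG during one short pulse. A clean gate tells me that recombined cells are bright, but says nothing about how many progenitors were missed. Another Rosa26 reporter could differ by tenfold or more, and deeper sequencing cannot recover cells that the sorter discarded.

I need a second reporter before I rule out mesothelium. I will cross driver heterozygotes to R26R-EYFP/mTmG mice and keep the induction unchanged. For each Cre-positive pancreas, I will record labeled cells over live cells, then calculate the ratio between reporters within each of several litters. I cannot assume that EYFP will win with this driver.

Next I will compare the mesothelial share of labeled cells for each allele. Because dissociation can also lose cell types, I will search thick sections stained with anti-GFP and mesothelin. Any new fate needs a second marker, tamoxifen-free controls and a check of driver expression at E9.5. For now, my table will be headed "Fates detected."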